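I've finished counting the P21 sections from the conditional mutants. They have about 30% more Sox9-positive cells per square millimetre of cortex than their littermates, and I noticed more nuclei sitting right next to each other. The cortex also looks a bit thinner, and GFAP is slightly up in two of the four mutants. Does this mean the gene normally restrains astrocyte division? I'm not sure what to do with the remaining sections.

Not yet. The gene might restrain division, but my first suspicion is that a similar number of astrocytes is packed into less cortex. A cortex about 23% thinner would give 30% higher density with no extra cells, and milder thinning could explain part of it. Crowding also puts more nuclei side by side. The raised GFAP could be a reaction to tissue damage, although two of four animals is weak evidence.

Start with the images you already have. At matched levels, measure cortical thickness and count Sox9 cells in a column of fixed width, say 500 µm, from pia to white matter. Work blind and treat each mouse as one data point. If the number per column is unchanged, packing explains the result. If it rises, estimate totals from density and cortical volume, or by stereology if you have a systematic series, since the cortex may also have shrunk sideways. Compare the close pairs with littermates and with what random placement at the same density would give. Even a real excess could mean less separation rather than more division, since some sister astrocytes seem to stay side by side after dividing, and pairs are common in normal P21 cortex.

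I'd use one series of the remaining sections for Sox9 with NeuN and Sox10. That shows whether neurons are missing or more tightly packed, and whether oligodendrocyte lineage cells are inflating your count. Use a second for GFAP and Iba1 to see whether the thinnest cortices are also the reactive ones, and a few sections for Sox9 with Ki67. Keep the rest in cryoprotectant at minus 20 °C. Negative Ki67 would not rule out earlier overproliferation, as most cortical astrocyte division is over well before P21.

The direct test needs younger animals. Give EdU at 50 mg/kg around P3 to P5, collect two hours later, and compare the fraction of astrocytes labelled. A higher fraction together with higher total numbers would support your idea. If your Cre also acts in embryonic progenitors, an early switch from making neurons to making glia could explain both the thinning and extra astrocytes, and deleting the gene after birth would separate those possibilities.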